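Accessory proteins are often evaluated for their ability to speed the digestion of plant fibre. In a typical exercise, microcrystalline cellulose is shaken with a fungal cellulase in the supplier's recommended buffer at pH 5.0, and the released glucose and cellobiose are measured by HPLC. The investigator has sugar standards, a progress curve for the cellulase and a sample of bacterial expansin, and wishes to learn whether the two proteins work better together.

The conditions that suit an enzyme best are not necessarily those that reveal a helper. With the cellulose-grafting enzyme HTG, stimulation by the expansin EXLX1 can be negligible at the enzyme's optimum yet evident on both sides of it. The cause is unknown, and evidence from one pair cannot predict how a cellulase will respond. It does mean that a negative result in the recommended buffer leaves the question open.

Vary pH from the outset. Choose values that bracket the optimum and retain measurable activity, such as 4.0, 5.0, 6.0 and 6.8, and include the intended working pH. At each, prepare at least three digests with expansin and three with matched buffer, and check the final pH. Sample while sugar release is linear, and subtract inactivated-cellulase blanks.

If the rate is A with expansin and B without, plot both A/B and A − B against pH. The quotient alone flatters conditions in which the cellulase barely works. Where the curves indicate a benefit, confirm that it rises with dose, that excess albumin does not abolish it and that expansin alone releases no sugar.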